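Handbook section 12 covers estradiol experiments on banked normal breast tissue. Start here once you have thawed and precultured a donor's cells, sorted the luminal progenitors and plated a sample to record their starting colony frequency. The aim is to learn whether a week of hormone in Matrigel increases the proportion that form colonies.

Seed progenitors densely and keep irradiated fibroblasts out of the gels. Feeders raise the baseline themselves, which can reduce an approximate doubling by estradiol to a marginal gain.

1. Seed 50,000 cells per 50 µL of phenol red-free, growth factor-reduced Matrigel, because at this density they persist unaided.
2. Allow seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract to establish them.
3. Withdraw the extract and give vehicle or 10 nM estradiol, each with and without 500 nM fulvestrant, for seven days. The antagonist tests receptor dependence.
4. Dissociate, assay every arm on feeders, and divide colonies by epithelial cells plated. Compare vehicle with input to expose background stimulation.
5. To confirm signaling, give spare gels 48 hours in phenol red-free medium with 5% charcoal-stripped serum. Measure PGR, GREB1, H19 and ESR1 after 24 hours of estradiol or vehicle, and optionally after seven days. PGR induction is usual but variable, so flat PGR and TFF1 alone do not disqualify cultures.

Support is limited and mixed across labs, so first pilot with and without feeders at equal epithelial density.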